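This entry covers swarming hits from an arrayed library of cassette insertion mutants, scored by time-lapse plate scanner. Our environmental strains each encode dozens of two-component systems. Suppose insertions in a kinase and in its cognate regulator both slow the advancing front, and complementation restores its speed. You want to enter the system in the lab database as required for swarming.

1. Build a strain with both genes disrupted. Each library mutant may keep an unpartnered protein, and complementation cannot separate its effects from loss of function. Both singles can swarm badly while the double swarms well. This is known for a Burkholderia pair and needs checking in ours.
2. Set the smallest meaningful drop in speed beforehand, so that "normal" has a definition.
3. Scan two independent double isolates with both singles and the parent. Use frames taken before any front reaches the edge, because slower strains catch up afterwards.
4. If isolates disagree or speeds are intermediate, add replicates and look for secondary mutations. If you suspect the cassette affects neighbouring genes, try unmarked in-frame deletions first.
5. Return both genes to a defective double, with an empty-vector control. Keep selection on, since plasmids can disappear quickly.
6. Annotate from the double, because it alone lacks the whole system. Enter "required" if it is defective and rescued. Enter "dispensable under these conditions" if it matches the parent and its confidence interval excludes your preset drop.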